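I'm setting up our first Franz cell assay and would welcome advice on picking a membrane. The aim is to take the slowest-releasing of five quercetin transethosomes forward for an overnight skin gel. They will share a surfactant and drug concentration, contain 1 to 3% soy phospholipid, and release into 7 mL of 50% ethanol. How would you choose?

You are selecting for a low reading, taken across a solid full of pores. Anything that lodges on all that surface also gives a low reading. Enzymologists face this when an enzyme looks sluggish on cellulose, probably because it is stuck to the fibres, and they mistake that for dislike of the substrate.

In your cells, vesicles may lodge on the membrane. Nylon can make quercetin release from lipid-rich transethosomes look several times slower than PTFE does, so your winner might owe its place to the filter.

I would try both at 0.2 µm, after an hour in receptor medium, with all five formulations, particularly the 3%. Add a matched drug solution, but remember that membranes can agree on it and still reorder your candidates. A large lead for the solution is no endorsement either, as sticking would increase it. Collect eight-hour curves in about six replicates for rate and lag, then sonicate the chopped membranes in ethanol for 15 minutes to measure retained drug. Keep the material with consistently short lags and low retention.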